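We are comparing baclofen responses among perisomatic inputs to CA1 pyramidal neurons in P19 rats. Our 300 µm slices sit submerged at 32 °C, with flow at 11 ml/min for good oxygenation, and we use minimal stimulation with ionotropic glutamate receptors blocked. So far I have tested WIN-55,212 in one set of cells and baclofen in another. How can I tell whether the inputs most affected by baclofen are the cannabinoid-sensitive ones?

Your flow of 11 ml/min through a warm, submerged chamber is the useful detail, because it can let a brief WIN exposure wash out. Separate groups cannot link the two sensitivities, but you can test both on one input. WIN's reputation for irreversibility comes from long applications, which classification does not require.

Collect a sweep every 10 seconds for 5 minutes, then open the 1 µM WIN line for only 2 minutes. Look for a fall to somewhere around 60% of control, averaging successes and failures together and comparing with matching lengths of baseline. Return to your normal solution for about 5 minutes. Leave out CB1 antagonists, which would keep the receptors occupied.

Because this reversal is not widely established, demand a steady return to the baseline range in every cell. Prolong the wash or exclude any that fall short. Then apply 10 µM baclofen for 5 minutes, read minutes 3-5, and switch to 5 µM CGP55845 to check for rundown. If receptor interactions concern you, interleave cells that receive baclofen first.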